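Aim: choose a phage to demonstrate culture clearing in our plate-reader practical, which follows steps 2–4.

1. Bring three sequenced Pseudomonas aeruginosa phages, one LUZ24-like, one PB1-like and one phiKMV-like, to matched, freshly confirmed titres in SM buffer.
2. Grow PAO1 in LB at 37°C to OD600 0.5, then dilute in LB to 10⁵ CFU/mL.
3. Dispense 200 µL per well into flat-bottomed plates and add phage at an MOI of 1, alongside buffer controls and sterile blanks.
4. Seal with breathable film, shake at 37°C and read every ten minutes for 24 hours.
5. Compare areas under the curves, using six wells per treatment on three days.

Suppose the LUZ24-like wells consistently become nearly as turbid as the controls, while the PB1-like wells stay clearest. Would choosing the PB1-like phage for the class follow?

From a bacterium's position in one of these wells, the first hour is probably quiet. With cells and phage both at 10⁵ per mL, encounters are rare, so an MOI of 1 does not mean prompt infection of most cells. The bacteria keep dividing until their density lets the phage multiply quickly. Much of the ensuing killing may happen below the reader's detection limit, after which any resistant survivors have many hours to fill the well.

Turbid LUZ24-like wells therefore need not mean that the phage kills poorly. It might lyse most cells and then be overtaken by receptor mutants, or amplify too slowly at this density. That ambiguity would matter if I were ranking intrinsic killing ability or choosing a treatment. Here, though, the class will follow the same steps with the same host, so either behaviour would spoil their demonstration too. Freshly matched titres make a dead stock an unlikely explanation.

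Could the PB1-like wells be misleadingly clear? PAO1 can clump and form surface films, which distort optical density, and clear wells can still contain living cells. However, shaking limits settling, the buffer controls show normal growth, and the blanks define the baseline. The class needs a visible contrast, which does not require sterility. Evaporation is limited by the film and is unlikely to favour the same phage across three days.

I also wonder about the word clearing, since such dilute cultures begin transparent. Students may see phage wells staying clear while controls turn cloudy, rather than a dense culture collapsing. That is what this practical is set up to show, and the area under the curve captures it well.

Yes, choosing the PB1-like phage follows, and I would go ahead as planned. I am confident that the risk of a misleading choice is low, because the comparison reproduces the conditions the students will use and measures the same outcome that they will be looking for.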